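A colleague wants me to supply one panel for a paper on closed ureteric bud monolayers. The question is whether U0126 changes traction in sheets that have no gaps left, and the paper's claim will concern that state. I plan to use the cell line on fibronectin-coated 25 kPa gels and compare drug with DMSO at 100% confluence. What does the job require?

Would I need a nearly closed set as well? I would if we meant to say that U0126 raises or lowers traction in general. With these cells and gels, treated cultures are weaker than controls at around 80% coverage and stronger at 100%. The controls differ almost threefold between those states, and the treated cultures don't detectably differ.

But both the question and the claim concern closed monolayers. No result at 80% could change the comparison at 100%, whatever lies behind the different baselines. One matched, stated coverage is the right design.

First, I'll seed a single passage onto a single gel batch, densely enough for every sheet to close, and allocate dishes randomly to the two arms.

Second, I'll give U0126 or the same concentration of DMSO, with equal culture time and exposure.

Third, I'll confirm by phase contrast that each field and its surroundings are free of gaps, applying the same rule to both arms. I'll also count cells per area so readers can compare crowding.

Fourth, I'll record the beads under the intact sheet, remove the cells, and record the relaxed gel at the same positions.

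Fifth, I'll reconstruct the maps with fixed settings and calculate root mean square traction, averaging fields within each dish.

Sixth, I'll repeat on independent cultures, always running both arms side by side, and show absolute traction with the difference and its uncertainty across runs.

I expect the treated sheets to pull harder. If they do, the sentence will read, "At 100% confluence, U0126-treated monolayers exerted more traction than DMSO controls." That answers my colleague's question, so I'll prepare gels for the two confluent groups.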